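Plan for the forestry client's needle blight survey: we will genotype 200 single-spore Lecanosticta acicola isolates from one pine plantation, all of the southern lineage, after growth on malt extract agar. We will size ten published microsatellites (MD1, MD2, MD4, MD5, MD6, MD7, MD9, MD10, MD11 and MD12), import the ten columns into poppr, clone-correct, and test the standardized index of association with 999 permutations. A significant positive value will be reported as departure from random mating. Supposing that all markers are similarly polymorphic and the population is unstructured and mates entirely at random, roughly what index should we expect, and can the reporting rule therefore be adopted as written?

The permutation test shuffles each column independently, so its null hypothesis is that ten marker names represent ten freely recombining loci. Random mating does not guarantee that. Publication establishes that primers amplify something polymorphic, but the plan gives no genomic positions. Two markers could be tightly linked, or two primer pairs could even flank the same repeat, giving different product sizes and apparently normal genotypes.

The consequence can be estimated. With similarly polymorphic markers, the standardized index is approximately the average correlation in mismatch distances across all pairs of loci. Ten markers make 45 pairs, so one fully redundant pair contributes about 1/45, or 0.02. That looks negligible, but with close to 200 distinct haplotypes, the null distribution should span only a few thousandths either side of zero. One such pair would very probably give a significant result in a perfectly random-mating population. Merely sharing a chromosome matters much less, since repeated meioses erode associations between distant sites.

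The other objections carry little weight. Single-spore isolates of a haploid fungus avoid mixed genotypes and phase ambiguity. Lineage mixture and spatial structure are excluded by the premise. Clone correction removes repeated isolates, although it does nothing about repeated loci. Brief growth on malt extract agar should not generate correlated alleles, and 999 permutations are adequate.

Marker independence is therefore the one unsupported assumption that could reverse the client's conclusion, and checking it requires no new laboratory work.

Expect about zero if the loci are independent, but about 0.02, probably significant, if one pair is redundant. I am confident of that arithmetic, while redundancy in this panel remains an unverified risk. Do not adopt the rule as written. First map all ten primer pairs to the L. acicola genome and retain one marker from each overlapping or tightly linked group, then apply the test.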